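Two yeast strains each grow well with a tag on a different arginine-making enzyme, so one might pronounce both tags harmless. Put them in one cell, however, and growth can stop unless arginine is supplied, possibly because an enzyme assembly withstands only one disturbance. What a tag does depends on what else has been altered.

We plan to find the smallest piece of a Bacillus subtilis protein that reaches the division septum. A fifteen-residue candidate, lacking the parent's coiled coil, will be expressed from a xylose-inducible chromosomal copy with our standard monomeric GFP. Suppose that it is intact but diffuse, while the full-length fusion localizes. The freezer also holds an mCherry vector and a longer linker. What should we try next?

Trying labels until a truncated protein works selects for a combination of changes, and may select one in which the label compensates for the cut.

| Part | Yeast | Septal fragment |
|---|---|---|
| First change | One tag | Coiled coil removed |
| Second change | Another tag | mCherry added |
| Joint effect | Defect appears | Defect may vanish |
| False comfort | Healthy single-tagged strains | Diffuse tag-only and mutant controls |

The reversed direction comes from a particular property of mCherry: in E. coli it apparently self-associates enough to stand in for a dimerization domain. In Bacillus this is a suspicion, but red foci alone could not establish that the fragment suffices.

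Next, make three fusions that differ only by point mutations in superfolder GFP: strictly monomeric V206K, dimerizing V206A and dimerizing N149Y. Keep linkers and abundance alike, run the free tags, and count septal signals in about 100 cells from each of three cultures. If only the two dimerizing fusions localize, call the fragment sufficient when dimerized. A leucine zipper should then rescue the monomeric fusion.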